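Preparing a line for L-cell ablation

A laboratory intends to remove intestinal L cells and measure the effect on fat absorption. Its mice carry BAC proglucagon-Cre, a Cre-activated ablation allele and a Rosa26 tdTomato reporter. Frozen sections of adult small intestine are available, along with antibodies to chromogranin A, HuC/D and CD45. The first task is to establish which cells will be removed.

Stain for GLP-1, vimentin and α-smooth muscle actin, and score the lamina propria as a primary compartment alongside the epithelium. This driver also recombines in hormone-negative mesenchymal cells that appear in villus cores after birth. Endocrine, neuronal and leukocyte markers leave them unidentified. Search many villi for clusters of red, GLP-1-negative spindle cells carrying either mesenchymal marker. Calculate specificity as red GLP-1 cells divided by all red cells, including stroma. These cells can apparently drive a tumour-suppressor knockout phenotype. Their role in absorption is uncertain, so check whether ablation removes them too.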